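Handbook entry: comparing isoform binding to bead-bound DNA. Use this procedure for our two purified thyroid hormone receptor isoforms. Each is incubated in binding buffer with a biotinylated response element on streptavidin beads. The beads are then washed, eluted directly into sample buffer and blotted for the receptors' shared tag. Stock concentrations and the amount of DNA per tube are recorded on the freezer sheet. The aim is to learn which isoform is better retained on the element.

Coactivator recovery from nuclear extract can peak and then fall as more transcription factor is loaded, so recruitment assays need each isoform's input chosen by titrating against a known coactivator. This procedure involves no extract and measures only the receptor itself, so matched loading is appropriate.

1. Use equal molar inputs, because the isoforms differ in mass.
2. Run matched dilutions, because saturated DNA can hide binding differences.
3. Wash identically, because washing removes some bound receptor.
4. Subtract the signal on DNA-free beads to remove background, then compare the isoforms directly.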